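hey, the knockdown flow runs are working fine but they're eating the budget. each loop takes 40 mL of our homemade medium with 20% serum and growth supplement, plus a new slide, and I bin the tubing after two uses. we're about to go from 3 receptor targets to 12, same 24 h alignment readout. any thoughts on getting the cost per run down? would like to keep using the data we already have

I'd cut the volume first, since the medium is probably your biggest cost. Smaller reservoirs and shorter tubing can often get a loop down to 15 to 20 mL. Keep the recipe, slide type and shear unchanged, because dropping the serum could alter alignment and make your old data hard to compare.

Next, run three or four slides in series per loop, sharing one non-targeting control. Recheck the flow rate, rotate slide positions, and confirm hits in separate loops, since the cells share secreted factors.

Silicone or PharMed tubing can be rinsed promptly, washed and autoclaved repeatedly, so just replace the pump segment as it wears. Keep buying fresh slides.

Before switching, run your control and one established knockdown in both setups two or three times. If the effects match, keep your existing data.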